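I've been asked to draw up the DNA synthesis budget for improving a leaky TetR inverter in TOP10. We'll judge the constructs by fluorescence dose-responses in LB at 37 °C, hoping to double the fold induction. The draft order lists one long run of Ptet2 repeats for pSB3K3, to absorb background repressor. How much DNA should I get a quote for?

I'll budget for bare-operator arrays of 10, 20, 40 and 80 sites. Whole promoters would buy less decoy effect per operator, whereas tens of bare sites can roughly triple fold induction in a leaky inverter. Each insert needs varied 10–30 bp spacers, no sigma factor binding elements and a final terminator. At about 40 bp per operator and spacer, that totals roughly 6 kb plus terminators. Oversizing sacrifices sensitivity and eventually flattens the response, so I'll request those four and carry forward the shortest that doubles fold induction.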